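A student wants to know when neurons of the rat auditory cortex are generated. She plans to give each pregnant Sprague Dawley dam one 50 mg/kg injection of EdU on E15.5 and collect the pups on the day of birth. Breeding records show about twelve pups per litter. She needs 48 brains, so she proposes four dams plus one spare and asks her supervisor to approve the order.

The telling detail is that embryos exposed to 50 mg/kg EdU must survive another week, while the records describe untreated pregnancies.

**Question 1. Why might five dams fall short?**

EdU can damage cells as they go on dividing. Even one injection above about 25 mg/kg can leave fewer pups at birth, so twelve per litter may be optimistic.

**Question 2. Should she simply order more?**

She should first cut the dose to 25 mg/kg. At 10 to 25 mg/kg, litters are little affected and neurons still label clearly. For roughly 95% assurance, she then finds the smallest number of dams n with n × m − 1.645 × s × √n ≥ 48, where m is the expected treated litter size and s is its standard deviation. With m = 12 and an assumed s = 3, five just suffice.

**Question 3. What should she check?**

The exact threshold is uncertain, so she should stagger the pregnancies and compare the first live births with the records. Small litters with strong labeling call for moving toward 10 mg/kg.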